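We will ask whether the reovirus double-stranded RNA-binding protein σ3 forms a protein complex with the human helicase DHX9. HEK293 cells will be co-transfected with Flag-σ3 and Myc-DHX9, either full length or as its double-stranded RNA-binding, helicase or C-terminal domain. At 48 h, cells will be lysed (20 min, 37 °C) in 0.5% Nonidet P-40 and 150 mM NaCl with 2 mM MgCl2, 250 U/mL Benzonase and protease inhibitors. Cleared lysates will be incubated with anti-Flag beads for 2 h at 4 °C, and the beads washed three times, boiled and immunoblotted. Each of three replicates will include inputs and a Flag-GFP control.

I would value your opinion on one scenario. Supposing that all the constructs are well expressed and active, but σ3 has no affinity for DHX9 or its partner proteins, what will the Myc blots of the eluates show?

With no affinity between σ3 and DHX9 or its partners, Myc signal could reach the eluate only through a non-protein bridge or nonspecific carryover.

The obvious bridge is RNA. Both proteins bind double-stranded RNA with little sequence preference, and transfected cells contain duplexes from cellular repeats and plasmid transcripts. In an untreated lysate, these could link σ3 to full-length DHX9 and its RNA-binding domain. Here, however, lysis includes Benzonase, which cuts single- and double-stranded RNA and DNA. It has the magnesium it needs, no chelator is listed, and 250 U/mL for 20 minutes at 37 °C is a generous treatment. The 150 mM NaCl lowers its activity somewhat but should leave ample capacity.

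Bound protein could shield some RNA from digestion. To preserve a bridge, though, protection would have to extend continuously across both proteins' binding sites, since cleavage of the duplex between them separates the pair. Such fragments would also have to survive the bead incubation and three washes in appreciable numbers. A trace is possible, but a convincing band is unlikely without any protein contact to stabilise the arrangement.

Warm lysis and overexpression could also promote aggregation or sticking to the beads. Clearing removes large aggregates, the constructs are stated to be active, and Flag-GFP reveals general bead background, so this should contribute little.

The Myc blots of the σ3 eluates should therefore be blank, or show only faint background comparable to Flag-GFP, for full-length DHX9 and all three domains, including the double-stranded RNA-binding domain. The inputs should show each Myc construct at its expected size, and a Flag blot should confirm capture of the baits. Any antibody chains released by boiling would appear near 25 and 50 kDa in control and test lanes alike. The experiment should correctly report no detectable protein complex.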